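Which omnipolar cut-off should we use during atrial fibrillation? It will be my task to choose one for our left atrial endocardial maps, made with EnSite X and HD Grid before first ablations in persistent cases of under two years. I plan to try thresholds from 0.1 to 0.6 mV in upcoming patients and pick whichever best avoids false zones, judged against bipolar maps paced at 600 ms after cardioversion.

My reference has only one rate, and it's slow. About nine-tenths of the zones it rejects would show again at 250 ms, so I'd be tuning the threshold to hide reproducible zones.

I'll obtain pre-ablation maps at both rates, with matching catheter, settings and pacing site and 1:1 capture. Zones under 0.5 mV at 600 ms are fixed, those low only at 250 ms are functional (rate-dependent, not proven fibrosis), and those low at neither are unconfirmed. I'll score fixed and functional detection separately, choosing a cut-off that retains both with few unconfirmed zones.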